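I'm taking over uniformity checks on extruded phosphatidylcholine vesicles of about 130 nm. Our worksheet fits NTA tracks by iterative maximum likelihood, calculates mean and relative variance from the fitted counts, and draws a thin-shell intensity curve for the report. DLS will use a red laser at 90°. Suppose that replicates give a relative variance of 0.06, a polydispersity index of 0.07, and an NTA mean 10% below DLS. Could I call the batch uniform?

Short, noisy tracks are a common worry, but the likelihood fit already allows for their scatter.

The intensity curve makes me pause, since a small spread can be manufactured by giving little weight to a distribution's flanks. That is probably how thin-shell conversion leaves relative variance typically about 40% beneath the DLS index, so that broad samples appear narrow.

For that to happen, the weights have to enter the variance calculation. In this worksheet they only enter a drawing. The statistics come from the counts, so my 0.06 would be the native, number-weighted value. It would agree well with DLS, both widths would be under 0.1, and a 10% difference in means is ordinary. I'd use the worksheet as it stands and report the batch as uniform by the customary criterion.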